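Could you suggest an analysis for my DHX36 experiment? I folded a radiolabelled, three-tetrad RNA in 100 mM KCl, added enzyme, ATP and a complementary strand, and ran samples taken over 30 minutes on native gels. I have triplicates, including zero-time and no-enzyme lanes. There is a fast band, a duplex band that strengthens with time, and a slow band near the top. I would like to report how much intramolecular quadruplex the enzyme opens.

Measure that from the loss of the intramolecular band itself. Your slow band may be an intermolecular quadruplex, which yields an identical duplex and could account for all your product. Subtracting the no-enzyme signal would not correct this.

1. Assign the bands using folded RNA alone, a duplex marker and lithium-annealed RNA. An intermolecular quadruplex should appear without protein and weaken in lithium.
2. In every lane, measure intramolecular quadruplex (M), duplex (D), intermolecular quadruplex (H) and any other RNA. Divide each by their sum to obtain m, d and h, and plot these against time.
3. Calculate intramolecular unfolding as U(t) = 1 − m(t)/m(0). Across your triplicates, test whether m falls, and whether it falls further with enzyme than without.
4. Compare the gain in d with the separate losses in m and h to identify its source.

If h falls while m holds steady, report no detectable intramolecular unfolding, and confirm enzyme activity on a two-tetrad substrate. Openings that reverse before capture remain invisible to this assay.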